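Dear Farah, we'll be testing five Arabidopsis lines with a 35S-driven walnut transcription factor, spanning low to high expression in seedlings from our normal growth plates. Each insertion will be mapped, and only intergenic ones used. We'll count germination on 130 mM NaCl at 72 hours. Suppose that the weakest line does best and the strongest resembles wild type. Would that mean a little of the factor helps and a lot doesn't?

Most people would suspect that an insertion had broken a host gene, but your mapping will exclude that. I'd question the horizontal axis of your dose-response plot, whose values come from a different condition than the responses. When a treatment can change the dose, and change it unequally, the points may end up in the wrong order.

Stress can alter promoter activity and RNA stability, and insertions needn't respond alike. Your "strongest" line might hold the least walnut transcript on salt. You would then infer an optimum dose where more was actually better. I can't say that this will happen, as the evidence is slight, but your design couldn't tell the two readings apart.

A 35S line that is rich in transcript on normal plates may lose much of it during the test, so measure both states. Harvest each line and wild type from 0 and 130 mM NaCl at 48–72 hours, with three or more independent pools, and normalise to salt-stable references. A fall confined to one line, beyond replicate variation, points to its insertion site, and you should replace it. Choose your low and high lines, and plot germination, by their expression on salt.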